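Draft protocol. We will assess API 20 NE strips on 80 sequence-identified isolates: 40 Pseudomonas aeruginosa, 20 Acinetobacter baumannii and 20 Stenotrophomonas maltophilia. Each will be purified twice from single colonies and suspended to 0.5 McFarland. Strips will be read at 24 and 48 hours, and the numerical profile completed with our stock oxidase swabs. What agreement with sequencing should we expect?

Comments. Mixed cultures are the usual fear, but two rounds of purification should deal with them. I am less sure of the step that rests on a single supplier's version of a generic reagent. Materials with one name can differ in unspecified ways, and their quirks get attributed to whatever is being tested. A virus strain, for instance, can look feeble from one stock and normal from another, probably because of defective particles that titration doesn't count.

Here any quirk of the swabs would be charged to the strips. Some oxidase products read S. maltophilia as positive where others read negative, for unknown reasons, and on MicroScan that entry alone can yield a different non-fermenter. With API this is only a suspicion, but agreement could be unfairly low in that quarter of your collection. To find out:

1. Try your swabs and another manufacturer's product on P. aeruginosa, Escherichia coli and ten or more confirmed S. maltophilia from outside the collection, using the same overnight blood agar cultures.
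2. Choose beforehand to enter results from the product that reads S. maltophilia as negative while detecting the positive control.
3. Check suspect positives with the other product, retaining those that both detect.
4. Recalculate disputed profiles with the strip reactions unchanged, and report agreement before and after.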